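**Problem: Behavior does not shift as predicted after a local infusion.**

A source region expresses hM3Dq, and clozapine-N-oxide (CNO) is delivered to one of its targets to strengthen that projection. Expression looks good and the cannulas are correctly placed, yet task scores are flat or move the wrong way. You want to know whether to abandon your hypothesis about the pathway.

**Possible cause:** You may have weakened the projection. Although hM3Dq excites cell bodies, it can cut evoked transmission at terminals, by roughly a third in slices of rat ventromedial prefrontal input to basolateral amygdala. Support is limited and labs disagree, so test your own synapse.

**Check:** Staining for c-Fos does not measure release. Record synaptic currents instead.

1. Express channelrhodopsin with and without hM3Dq for about six weeks, then cut slices that exclude the source neurons.
2. Hold target cells at −70 mV in picrotoxin. Evoke currents near 100 pA using paired flashes, 50 ms apart, every 30 seconds.
3. Collect five steady baseline minutes, apply 10 μM CNO, and average the last five minutes.
4. Run a two-sided test on 100 × (CNO − baseline)/baseline.
5. Divide the second amplitude by the first. A rising ratio with a falling first response points to reduced release. Neither should change without hM3Dq.

**Remedy:** Unless transmission increases, do not interpret the behavior as a test of activation. Consider exciting retrogradely targeted cell bodies, which requires validation and may recruit collaterals.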